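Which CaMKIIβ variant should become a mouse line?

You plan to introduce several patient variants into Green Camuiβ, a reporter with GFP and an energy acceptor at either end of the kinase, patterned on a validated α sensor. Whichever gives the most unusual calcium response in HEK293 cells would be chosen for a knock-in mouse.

Normalising to the wild-type reporter assumes that it forms complete complexes. In cleared HEK293 lysate, however, Green Camuiβ is undersized in large part, with uncertain consequences for its signal.

Compare each reporter with matching, singly GFP-tagged β by size-exclusion chromatography, marking full size with GFP-tagged α. Blot supernatants and pellets for GFP, and resolve cleavage first. If protein mostly pellets or both run small, change extraction and test untagged β. If only the intact reporter runs small, try new linkers and retest. Choose the mouse variant after the wild-type reporter passes and is calibrated.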